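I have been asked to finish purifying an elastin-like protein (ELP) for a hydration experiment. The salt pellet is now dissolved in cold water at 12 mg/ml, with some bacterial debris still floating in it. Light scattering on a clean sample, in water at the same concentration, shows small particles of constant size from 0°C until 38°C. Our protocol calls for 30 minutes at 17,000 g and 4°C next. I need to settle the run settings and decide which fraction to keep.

A cold spin divides material between pellet and supernatant because debris sediments quickly while dissolved chains barely move. ELP joins the pellet in quantity when it has formed aggregates.

That can happen with a hydrophobic construct whose transition begins near the centrifuge temperature. Most of it can still stay in the liquid, but the loss grows from perhaps a fifth in a brief spin to a third in half an hour. With such a protein I would try 2 minutes before considering urea, since 4 M can put the later warm precipitation out of reach.

Is mine anywhere near that state? Its particles start growing at 38°C, measured in the solvent and at the concentration I am using. That leaves a margin of 34 degrees, which slight rotor warming will not close. Cutting the run short would save little protein and might leave debris behind.

I will run the usual 30 minutes at 4°C, keep the supernatant, and continue to the warm precipitation as written.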